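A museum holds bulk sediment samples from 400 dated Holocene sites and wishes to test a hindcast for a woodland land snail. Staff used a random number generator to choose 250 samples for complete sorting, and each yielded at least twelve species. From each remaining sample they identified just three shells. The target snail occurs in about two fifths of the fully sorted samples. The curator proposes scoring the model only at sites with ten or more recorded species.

A short species list is weak evidence of absence, but removing it also removes a location from the test. This causes trouble when rich sites lie disproportionately in predicted-suitable areas. Filtering then discards easy true negatives and can lower specificity, the true skill statistic (TSS) and AUC while raising sensitivity.

In this collection, a random draw decided which lists are long. The cutoff retains exactly that random sample, so it has no systematic tendency to favour suitable places. The curator's proposal is sound, and it excludes many absences that reflect only unsorted shells. The evaluation can proceed in the ordinary way.

1. Choose the suitability threshold from modern occurrences before examining any fossil scores.
2. Retain the 250 fully sorted samples, and match each to every time slice that its date range overlaps. Confirm that none contributed to the training data.
3. State the numbers of presences and absences, and the prevalence. Both classes are well represented here.
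4. Count presences predicted suitable (a), absences predicted suitable (b), presences predicted unsuitable (c) and absences predicted unsuitable (d).
5. Obtain sensitivity as a/(a+c) and specificity as d/(b+d), then add them and subtract one for TSS. Precision is a/(a+b), the Sørensen index is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c). Compute AUC from the continuous suitability values.
6. Emphasise sensitivity, F2 and Sørensen, since complete sorting cannot recover shells that were never preserved. Check for overprediction using modern fit, fossil TSS and AUC, and the scores of a map that places the snail at every site.

The resulting figures can be reported as the model's performance on this collection, subject to ordinary sampling error. They may well be lower than the modern scores, but there is no reason to attribute that gap to the exclusion of the briefly examined samples.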